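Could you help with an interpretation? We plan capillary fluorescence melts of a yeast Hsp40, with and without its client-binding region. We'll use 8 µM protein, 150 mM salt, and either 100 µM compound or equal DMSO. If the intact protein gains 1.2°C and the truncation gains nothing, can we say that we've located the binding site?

Look at what your reference leaves out: the entire molecule, with all its commonplace properties. Whatever those do gets attributed to the special property you hoped for. Fly physiologists meet this when they compare transgenic larvae with wild type, since the genetic driver alone can alter synaptic responses, and nobody knows how.

Your DMSO sample is that wild type. The compound might stabilise the client-binding region through casual contacts, probably hydrophobic ones, which you would mistake for a defined site.

A 1–2°C shift lost on truncation isn't enough, because detergent can do the same to Hsp70. That hasn't held uniformly in other labs' systems, and detergents sometimes lower melting temperatures, so see which way and how far 100 µM CHAPS moves each of your constructs. Then measure binding independently, for example by surface plasmon resonance up to about 200 µM, solubility permitting. Claim the site only if the response levels off at a plausible stoichiometry and the construct comparison agrees.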